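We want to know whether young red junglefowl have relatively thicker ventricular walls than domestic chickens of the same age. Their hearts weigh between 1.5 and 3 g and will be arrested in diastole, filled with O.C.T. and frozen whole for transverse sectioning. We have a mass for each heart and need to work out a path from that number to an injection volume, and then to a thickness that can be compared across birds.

A hasty calculation would restore end-diastolic volume, and could leave you measuring torn right ventricles. To see why, follow the wall from the syringe to the photograph.

At injection, the muscle is soft and stretches around the medium. During freezing, the watery medium expands while the thin right wall stiffens. This probably explains why a heart that looked sound can split, even with just one stroke volume inside. The fill should therefore do no more than keep the cavity outlined.

Cavity size grows with the heart, so begin with predicted stroke volume, 0.175 × M^1.05 mL, where M is heart mass in grams. Put half of that in each ventricle, withdrawing any excess before freezing. This comes to 0.13 mL at 1.5 g and 0.28 mL at 3 g, about a third of an end-diastolic estimate.

The half cannot be derived from physics. It is a working value with limited support, so freeze and section a few spare hearts. If you find right wall splits or escaped medium, reduce it. If cavities collapse, look for leaks before adding more. Then hold the fraction constant across both groups, since filling itself affects thickness.

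Next, the blade turns the wall into a band, which looks too wide if cut obliquely. Align each heart on its long axis before freezing, cut transversely in 500 micrometre steps, and take calibrated photographs directly on the holder.

Because thickness varies with position, you need a landmark and an average. Take the last two consecutive sections toward the apex that still show the muscular right atrioventricular valve. Average ten measurements spread along each free wall in each section, leaving out torn hearts.

Finally, remove size by dividing thickness by the equivalent diameter, 2 × √(A/π), where A is total section area. The result is a standardized comparison and need not match end-diastolic thickness in life.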